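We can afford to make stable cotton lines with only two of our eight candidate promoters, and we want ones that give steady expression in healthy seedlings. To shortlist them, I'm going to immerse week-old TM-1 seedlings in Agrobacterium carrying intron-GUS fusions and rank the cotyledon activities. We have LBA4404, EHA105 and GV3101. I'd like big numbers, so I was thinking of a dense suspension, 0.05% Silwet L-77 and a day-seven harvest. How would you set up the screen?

Run the screen in EHA105 at OD600 0.8–1.0 with 0.01% Tween 20, and harvest on day five. Silwet, denser bacteria and a later harvest all buy signal at the price of a stronger wound response, so a stress-responsive candidate could rank highly and then disappoint in healthy lines. Tween raises signal without further inducing the wound marker GhWRKY40.

Strain involves the same trade. LBA4404 can give around four times the activity of EHA105 and ten times that of GV3101, though those figures come from a single promoter. It also induces the marker most.

Before the full screen, put your weakest candidate, 35S intron-GUS and a promoterless control through both EHA105 and LBA4404, alongside mock inoculations, with at least three seedlings apiece. Stay with EHA105 if the candidate clears background. If it doesn't, switch only when LBA4404 lifts the candidate and 35S similarly and you can tolerate its marker induction. A lift in the candidate alone suggests infection-driven expression.

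Then inoculate all eight in one strain, with spare seedlings, subtract that strain's promoterless value, and rank by 4-MU per minute per milligram of protein.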